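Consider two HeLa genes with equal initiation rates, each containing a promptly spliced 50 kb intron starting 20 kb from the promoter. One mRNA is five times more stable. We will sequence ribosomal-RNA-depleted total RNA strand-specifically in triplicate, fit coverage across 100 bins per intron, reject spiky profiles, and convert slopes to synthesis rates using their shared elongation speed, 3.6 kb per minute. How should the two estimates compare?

Let's draw one intron and ask how long each piece exists. At 3.6 kb per minute, polymerase crosses 50 kb in about 14 minutes. The first bin therefore lives about 14 minutes longer than the last, and we get a falling ramp whose slope is proportional to initiation rate divided by elongation speed. The wait for splicing adds a flat baseline. Mature mRNA lifetime appears in neither term, and at 20 kb from the promoter we are well past the early pause.

Could partly digested lariats add a gradient of their own? They could if one end consistently outlasted the other. But excised introns are typically debranched and cleared in roughly seconds to a minute or two, with exonucleases working from both ends. Even a full minute's difference between the ends, set against our 14 minute ramp, changes the slope by only about 7%. With equally long introns, much of that would also cancel between the genes. To create a twofold difference, we would need a directional delay of many minutes in just one of them, and nothing here suggests that.

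Next we can check whether reads run short. As a rough illustration, one initiation every ten minutes gives 1.4 polymerases in the intron, each carrying an average of 25 kb of intronic RNA. That is 35 kb among roughly a billion non-ribosomal nucleotides per cell, so 50 million reads would give about 1,500 to 2,000 in the intron, or 15 to 20 per bin. That is enough to fit a ramp. Much weaker genes would be noisier, but the stable mRNA takes too little of the library to crowd out either intron.

We should get approximately equal synthesis estimates, with a ratio near one. The fivefold stability difference will appear as roughly fivefold higher exonic coverage for the stable mRNA at steady state.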